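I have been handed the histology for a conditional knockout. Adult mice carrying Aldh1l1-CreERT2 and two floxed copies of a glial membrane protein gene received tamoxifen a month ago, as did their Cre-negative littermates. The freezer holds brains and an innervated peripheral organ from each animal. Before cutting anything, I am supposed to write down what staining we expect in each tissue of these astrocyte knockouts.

I could write "nerves unchanged," but Aldh1l1 is also found in S100-positive Schwann cells, and this driver can reduce a floxed protein in tongue nerves. If Schwann cells make ours and it turns over within a month, I should predict weaker nerve staining as well as loss in brain. The evidence covers one protein in tongue, so I need to check our organ. I will co-stain Aldh1l1 with S100, outline nerves using an independent marker, and compare background-subtracted glial intensity with the Cre-negative littermates, taking one average per mouse.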